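A yeast prion researcher would naturally assume that a tracer expressed at native levels is harmless. Even so, a tagged fragment of the prion protein can wipe out a mutation's effect on aggregate size, possibly by recruiting chaperones. The difference is visible in strains without the tracer.

A fly anatomist might equally trust a neuron's shape after seeing it in many brains. But the genetic line that labels it can apparently stunt its branches, possibly through toxicity, so an independent view is needed. In both fields, a reproducible result can owe something to the method.

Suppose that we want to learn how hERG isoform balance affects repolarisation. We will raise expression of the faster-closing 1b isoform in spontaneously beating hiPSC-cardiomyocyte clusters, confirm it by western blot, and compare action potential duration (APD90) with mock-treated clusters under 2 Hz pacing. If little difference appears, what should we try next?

Look first for anything that acts on the measured process in every sample, because repetition cannot remove its influence. Here that is the stimulus train, standing where the tracer and labelling line stood. With hERG variants, pacing can mask an APD difference, probably because evoked beats begin before late-diastolic voltages separate. Suspect the same before declaring the isoform unimportant. Removing this probe also frees the beating rate, which then needs its own check.

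1. Record 1–2 minutes of spontaneous activity before any stimulation, without holding current.
2. Average at least ten stable beats for APD90, upstroke velocity and take-off potential. The most negative diastolic voltage is no substitute for take-off.
3. If the longer-APD group beats more slowly, compare clusters at overlapping cycle lengths.
4. Pace at 1 Hz, then slower if intrinsic beating allows. Report the fraction captured, since faster rates selectively exclude long-APD clusters.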